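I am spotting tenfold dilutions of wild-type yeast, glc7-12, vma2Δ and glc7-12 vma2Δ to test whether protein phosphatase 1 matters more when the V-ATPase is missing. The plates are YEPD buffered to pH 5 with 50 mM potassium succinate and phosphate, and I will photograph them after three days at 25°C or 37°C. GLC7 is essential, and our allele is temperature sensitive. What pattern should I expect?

Each spot reflects genotype, temperature and medium together, and your pH 5 medium suppresses glc7-12. Expect that single mutant to grow at both temperatures, though perhaps with smaller colonies than wild type. The double mutant should resemble vma2Δ at 25°C and grow very poorly at 37°C.

Add unbuffered YEPD plates carrying glc7-12 and wild type at both temperatures. Mutant growth at 37°C only with buffer confirms suppression. Then judge the interaction within each pH 5 plate, asking whether the double mutant's fitness relative to wild type falls below the product of the single mutants' values.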